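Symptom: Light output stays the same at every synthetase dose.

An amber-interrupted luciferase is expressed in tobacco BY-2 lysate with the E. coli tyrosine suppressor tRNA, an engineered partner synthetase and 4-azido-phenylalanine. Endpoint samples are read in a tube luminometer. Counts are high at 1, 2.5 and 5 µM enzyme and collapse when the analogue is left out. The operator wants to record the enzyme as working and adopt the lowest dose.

Do not assume that the enzyme is in excess. BY-2 lysate can use this analogue and tRNA without added synthetase, apparently through its own charging enzymes. That route also stops when the analogue is withheld, so these counts could come from tubes containing inactive enzyme. The deciding dose is zero.

1. Prepare replicate complete reactions (C), reactions missing only synthetase (H) and reactions missing only analogue, which reveal readthrough with natural amino acids. Add a template-free blank and an uninterrupted luciferase reference (R). Begin with 5 mM analogue, 25–75 nM PCR-generated tRNA template and 1–5 µM synthetase.

2. Check that the enzyme is purified. Carrying it over in lysate that is still expressing it can cost nearly all the yield, probably by tying up expression machinery.

3. Deduct the blank counts from each reading. Calculate total suppression as C/R, host-only suppression as H/R and the gain from enzyme as (C − H)/R. Because the routes share tRNA and ribosomes, the gain is neither a catalytic rate nor the share of product your enzyme supplied.

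4. Record the enzyme as working only when C consistently exceeds H. Equal counts leave inactivity and masking both possible. If C and H are close to R, cut back the analogue or tRNA and repeat the dose series, including zero.

5. Try a second substrate that the enzyme accepts, with both omissions repeated. O-propargyl-tyrosine is a reasonable candidate, since the evidence for host charging concerns the azide.

6. Confirm incorporation by click labeling or mass spectrometry. Neither reveals which enzyme was responsible.

The host explanation rests on sparse fluorescence evidence, so recheck H whenever the analogue, tRNA or lysate changes. If H equals background, omitting the analogue is a sufficient test. If you simply need modified luciferase, host charging may be acceptable as long as the analogue occupies only the intended position.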